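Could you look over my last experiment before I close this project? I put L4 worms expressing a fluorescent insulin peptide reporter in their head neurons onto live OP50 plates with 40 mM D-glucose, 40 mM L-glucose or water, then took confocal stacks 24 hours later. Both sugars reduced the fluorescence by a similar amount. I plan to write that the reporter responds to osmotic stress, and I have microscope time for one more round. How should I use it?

Both of your solutes are glucose, so nothing yet tests osmolarity separately. L-glucose tells you whether metabolism is needed, but it is just as chemically reactive as D-glucose and can itself lower a neuronal insulin reporter. For now, your cause is unresolved.

Use the session to run your three groups alongside equimolar sorbitol. Spread 400 µL of 1 M stock, or water, on each 10 mL plate, dry for a day, seed, and expose L4s for 24 hours. Duplicate the set on killed OP50, because living bacteria can metabolize sorbitol as well as D-glucose.

Using each group's initial for its mean, calculate D − W = (S − W) + (L − S) + (D − L), with an interval for each term. If effects add, these are the osmotic, shared nonosmotic and D-specific contributions.

Keep your osmotic conclusion if all three solutes behave alike. If sorbitol resembles water and both glucoses differ directly from it, write that the evidence favors glucose acting independently of its metabolism, by a mechanism still unknown. Should sorbitol be ambiguous, try a chemically unrelated osmolyte.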